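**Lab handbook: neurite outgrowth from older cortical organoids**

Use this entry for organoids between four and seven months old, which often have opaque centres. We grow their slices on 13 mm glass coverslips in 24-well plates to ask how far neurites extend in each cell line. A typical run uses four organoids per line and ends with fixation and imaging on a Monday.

1. **Book cutting and plating together for the preceding Wednesday.** Leave organoids whole until then. Advance slicing limits necrosis, but a few days of floating can ruin attachment.
2. **Prepare coverslips first, so tissue never waits.** Apply 0.1 mg/mL poly-D-lysine overnight, rinse and dry. On Wednesday, coat with Matrigel for one hour at 37°C and rinse with saline.
3. **Cut at 200–250 µm.** Use 3% low-melt agarose for support and ice-cold buffered saline to protect the cells.
4. **Incubate for just 1–3 hours, then plate.** This timing rests on limited observations. Before extending it, plate delayed and same-day slices from one batch and compare how many hold.
5. **Keep rings with healthy edges.** Necrotic centres commonly detach, while the surrounding tissue adheres and grows. Transfer with a wide-bore tip and add medium gently.
6. **Feed on Friday.** If slices drift, review the time between cutting and plating before blaming the coating.
7. **Stain for neurons and astrocytes after Monday's fixation.** Both extend processes, so shape alone can mislead.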